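Dear student,

Cultured fly cells start releasing fluorescent dextran within minutes of drinking it. An actin inhibitor slows both uptake and release, so after long labelling, treated cells glow as brightly as controls despite a serious entry defect.

In yeast, a repaired DNA break can receive fresh histones with no rise in the acetyl mark that identifies them, probably because enzymes strip it off so quickly. Both measurements show only what remains after departures. Now to your question.

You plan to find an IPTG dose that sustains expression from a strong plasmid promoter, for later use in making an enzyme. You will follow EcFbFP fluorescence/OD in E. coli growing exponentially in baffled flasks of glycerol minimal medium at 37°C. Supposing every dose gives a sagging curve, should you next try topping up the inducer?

Your fluorescence is also a remainder, and losses can lower it while input holds. Here synthesis is the way in, and degradation and growth are the ways out. You could spend weeks rescuing a promoter that never faltered.

Strongly expressed EcFbFP fades in minimal medium, especially with glycerol, even when the promoter is steady. Degradation is partly responsible, and a shortage of its flavin cofactor may contribute. So change the reporter first. Make iLOV and YFP versions with the same promoter, vector and host, and repeat your aerated glycerol cultures across 0.01 to 10 mM IPTG. Subtract the fluorescence/OD of nonexpressing cells, and consider topping up only if both reporters decline.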